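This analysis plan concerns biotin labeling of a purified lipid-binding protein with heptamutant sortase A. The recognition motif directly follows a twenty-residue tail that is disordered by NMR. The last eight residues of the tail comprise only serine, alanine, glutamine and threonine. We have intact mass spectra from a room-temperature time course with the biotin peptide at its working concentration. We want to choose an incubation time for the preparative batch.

Check the five residues ahead of the motif first. Clustered aspartates and glutamates there can slow ligation despite disorder and would call for a glycine spacer. Here those residues are uncharged and far from the folded domain, so we will use the construct as it stands.

For each deconvoluted spectrum, conversion will be product area divided by the summed areas of product, substrate and hydrolyzed protein, with solvent adducts assigned to their parents. The preparative reaction will be stopped at the earliest time at which product levels off.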